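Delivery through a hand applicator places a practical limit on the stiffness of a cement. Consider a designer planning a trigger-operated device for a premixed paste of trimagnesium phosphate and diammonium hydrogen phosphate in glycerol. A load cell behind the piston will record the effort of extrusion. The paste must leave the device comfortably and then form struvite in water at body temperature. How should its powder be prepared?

Flow and setting chemistry have to be considered together. Grinding all the magnesium phosphate from about 13 µm to 3.5 µm harms both: piston load more than doubles, and struvite at three days falls by roughly a factor of ten. Dittmarite increases, while unconsumed powder is as plentiful as before.

The useful compromise is three parts coarse to one part fine. Combine 4.5 g and 1.5 g respectively with 1.5 g of the ammonium salt and 3.2 g of glycerol. For some loss of struvite, the newly made mixture extrudes at around a third of the load of an entirely coarse paste. A slimmer barrel with a larger opening reduces the load further.

Shelf life is the weakness, as a month of storage multiplies the blend's load by four or five. Predrying the ingredients is a possible remedy, and a comfortable load-cell reading from a device aged for its full shelf life would be grounds for switching to prefilled stock. Without that reading, design the applicator around the three-to-one blend, mixed shortly before use.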